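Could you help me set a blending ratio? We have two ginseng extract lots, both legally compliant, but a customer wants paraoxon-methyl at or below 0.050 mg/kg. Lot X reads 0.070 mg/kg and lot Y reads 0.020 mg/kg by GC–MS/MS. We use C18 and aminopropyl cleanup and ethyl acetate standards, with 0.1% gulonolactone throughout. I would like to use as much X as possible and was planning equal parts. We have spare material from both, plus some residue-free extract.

Hold off on blending, because both readings may be about half the true concentration. Although oxons are expected to read high, paraoxon-methyl can be suppressed in herbal extracts relative to solvent standards. Gulonolactone combined with the matrix may itself be responsible, so having it in every vial is no assurance.

Provisionally doubled, your lots contain 0.14 and 0.040 mg/kg, and equal parts would give 0.090 instead of 0.045. The evidence for that factor is narrow, so set the ratio from your own measurements.

1. Prepare solvent standards (A), blank extract spiked after cleanup (B) and blank material spiked before extraction (C). Use equivalent levels that bracket the specification and cover both lots, such as 0.02, 0.05 and 0.20 mg/kg.
2. Run each in triplicate, with and without gulonolactone, and subtract the unspiked responses.
3. Calculate the matrix effect as B/A − 1, preparation recovery as C/B and apparent recovery as C/A. Low B/A means the calibration or protectant needs changing. Low C/B means the preparation does.
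4. Require apparent recovery of 70–120% and RSD of at most 20% under your final conditions. Good ion ratios and precision alone will not expose the bias.
5. If paraoxon-methyl fails, try a protectant-free injection, matrix-matched standards or standard addition. Check fenchlorphos oxon too if you report it. Revalidate every analyte if you change the protectant for the whole panel, since compounds such as deltamethrin can benefit from it.
6. Verify the remedy with an independent spike at 0.050 mg/kg, then remeasure both lots.
7. With the new concentrations x and y, the largest mass fraction of X is (T − y)/(x − y). Set the target T far enough below 0.050 to allow for uncertainty. If y exceeds T, no blend will work.
8. Test the finished blend with the verified procedure before shipping.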